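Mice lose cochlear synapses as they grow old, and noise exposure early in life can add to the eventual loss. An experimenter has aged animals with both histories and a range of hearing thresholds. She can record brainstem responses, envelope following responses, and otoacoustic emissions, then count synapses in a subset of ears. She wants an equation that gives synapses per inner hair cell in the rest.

Begin with the source of the signal. Each synapse drives one nerve fiber, and fibers firing together produce wave 1 of the auditory brainstem response (ABR). To a linear approximation, at a fixed sound level,

amplitude = a + k × synapses + c × outer hair cell function + noise.

Representing outer hair cell function by distortion product otoacoustic emissions (DPOAEs) and rearranging motivates the regression

synapses = b0 + b1 × amplitude + b2 × DPOAE.

The customary argument chooses 80 dB SPL to make c small. Prediction, however, depends on how large the synaptic contribution is relative to all other variation. Loud tones bring in fibers far from the counted region, and fiber loss may weaken responses to softer tones more. Neither explanation is established, but for broad loss, expect 60 dB SPL to trim about half a synapse from the error, leaving around two.

1. Measure wave 1 amplitude at 60 dB SPL. If the worst ears are unclear, average longer before turning up the sound. Add 70 and 80 as separate candidates if time permits. Growth slopes offer no advantage here.
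2. Fit the regression at matching frequencies, using DPOAE threshold or level at L2 = 40 dB SPL. That term contributes little for wave 1 and can be omitted.
3. If you want an envelope following response, use 70 dB SPL with full-depth, 1000 Hz rectangular modulation and a 25% duty cycle. Take 20 log10 of the summed amplitudes at the first five multiples of 1000 Hz, without noise-floor normalization, and retain the DPOAE term. Expect a near tie with the 60 dB ABR and little gain from combining them.
4. Estimate root-mean-square error by repeated ten-fold cross-validation grouped by mouse, choosing levels inside training folds. Require improvement over intercept-only and DPOAE-only fits, and examine residuals by threshold, frequency, and exposure history.

Support is limited to one strain at 16 and 32 kHz, so verify the level locally. The equation will overestimate counts within fresh focal noise lesions, and accuracy does not prove synaptic specificity, because hair cell and synaptic damage covary.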